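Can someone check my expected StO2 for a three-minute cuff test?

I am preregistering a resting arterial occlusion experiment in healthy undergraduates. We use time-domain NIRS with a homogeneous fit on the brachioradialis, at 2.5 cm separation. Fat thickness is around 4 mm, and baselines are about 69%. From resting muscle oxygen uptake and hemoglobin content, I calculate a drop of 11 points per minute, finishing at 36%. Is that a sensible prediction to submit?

What stands out is that you are using a time-domain system with a homogeneous fit. With your probe and site, I would register about 4 points per minute, with roughly half of people between 3 and 5. If the early slope holds, you finish at 69 − 4 × 3 = 57%.

Your 11 would be believable on some clinical continuous-wave oximeters. However, the displayed saturation depends on the tissue sampled and the algorithm, so oxygen uptake alone cannot predict it. Please don't assume that seeing deeper makes time-domain readings fall faster, either. Your fit includes relatively inactive skin and fat, while continuous-wave devices have to assume scattering properties. Either could contribute to the gap, and the gap does not tell us which device is more accurate.

These values have not been established across many instruments, so try a few volunteers first. Keep to the same muscle and fit the first 60 seconds. Check that the finger pulse vanishes, because a gentle slope alone is no evidence of a leaking cuff.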